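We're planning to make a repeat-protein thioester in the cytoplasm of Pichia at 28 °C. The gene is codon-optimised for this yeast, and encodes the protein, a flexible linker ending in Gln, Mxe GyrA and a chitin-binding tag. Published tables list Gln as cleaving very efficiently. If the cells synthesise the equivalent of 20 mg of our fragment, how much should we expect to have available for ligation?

Codon usage is the first thing people query on moving to yeast, and your gene already takes care of it.

Your forecast has a gap, though, between what is synthesised and what is collected. An efficiency quoted for a late step applies only to the material that reaches it. When a molecule carries its own cleavage machinery, high efficiency may even go with poor survival, because water can release the product ahead of schedule.

Your Gln junction will spend hours in warm cytoplasm. In bacteria at 25–37 °C, Gln, Lys and Arg junctions often lose 40–50% that way, although some lose much less. I can only suspect the same in Pichia, but allow for as little as 10–12 mg before any purification losses. Budgeting on 20 mg could leave you short, and wrongly accusing your column. A Gln thioester may also ligate poorly, though the evidence for that is thin.

I would build a Gly-ended version as your first choice. The tables discourage it, yet in flexible linkers it can lose under about 10% before harvest and give good recovery with enough thiol. If that carries over, roughly 18 mg or more would still be attached at harvest. Results vary from lab to lab, so measure it before relying on it.

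Grow both versions on a small scale, lyse without thiols, and compare the molar amounts of fusion and free intein on a thiol-free gel. Treat the loaded chitin with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Base your forecast on the recovered fragment that carries the extra 124 Da.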